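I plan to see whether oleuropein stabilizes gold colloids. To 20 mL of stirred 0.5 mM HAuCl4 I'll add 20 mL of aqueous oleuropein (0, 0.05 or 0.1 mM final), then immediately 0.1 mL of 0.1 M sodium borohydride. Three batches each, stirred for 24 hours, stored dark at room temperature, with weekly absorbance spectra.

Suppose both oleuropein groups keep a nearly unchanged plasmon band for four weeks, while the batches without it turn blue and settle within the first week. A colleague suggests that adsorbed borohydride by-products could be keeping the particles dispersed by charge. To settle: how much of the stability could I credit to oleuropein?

Stabilization of bare borohydride-reduced gold by charge is a real effect, but it relies on suitable conditions: little salt and enough adsorbed anions, usually supplied by excess borohydride in a neutral to alkaline sol. The question is whether this mixture has those properties.

Each flask receives 10 µmol of gold and 10 µmol of borohydride, giving about 0.25 mM of each. That is enough to reduce the gold, but leaves little excess, and the reduction releases acid. The final pH should be roughly 3 to 4. Leftover borohydride will hydrolyse quickly, and its product, boric acid, has a pKa near 9.2 and will be almost entirely uncharged. Binding of borate to oleuropein's catechol group is also weak at this pH, so a charged complex is unlikely to contribute much.

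More decisively, the batches without oleuropein receive the same borohydride and contain essentially the same boron, sodium and chloride. To explain the result, those species would have to hold the particles apart for four weeks, yet these batches settle within one. Adsorbed ions may supply some charge in every flask, but they are demonstrably insufficient alone.

A second consideration is that oleuropein is not an inert coating. Its catechol can reduce gold(III), so it may influence nucleation, and some of the adsorbed material will probably be oxidized oleuropein. Prompt borohydride addition limits this without eliminating it. This affects the description of the surface layer, but the benefit still comes from adding oleuropein.

Essentially all of the improvement over the control, from under one week to at least four, can therefore be credited to oleuropein, including any products it forms on the gold. Both 0.05 and 0.1 mM would be sufficient under these conditions. The spectra would not distinguish steric from electrostatic protection, but that distinction is unnecessary for concluding that oleuropein stabilizes the colloid.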